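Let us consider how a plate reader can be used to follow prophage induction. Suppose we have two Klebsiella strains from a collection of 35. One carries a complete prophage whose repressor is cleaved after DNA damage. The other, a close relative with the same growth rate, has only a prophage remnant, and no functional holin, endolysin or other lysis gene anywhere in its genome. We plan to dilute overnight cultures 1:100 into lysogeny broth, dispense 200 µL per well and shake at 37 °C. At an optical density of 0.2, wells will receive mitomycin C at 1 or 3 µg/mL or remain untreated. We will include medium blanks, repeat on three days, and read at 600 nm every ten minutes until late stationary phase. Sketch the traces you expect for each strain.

I imagine a cell at an optical density of 0.2, growing quickly when mitomycin C arrives. Within minutes its DNA begins to acquire crosslinks, replication stalls and RecA triggers the SOS response. Division stops, but protein synthesis continues, so the cell lengthens and scatters more light. If it carries the complete prophage, the repressor is cleaved, phage development begins, and roughly an hour or two later the cell bursts.

Could the remnant strain mimic that? It suffers the same damage and may lose the ability to form colonies, but dead or filamentous cells still scatter light. A comparable collapse would require most of them to rupture together, which is unlikely without lysis genes. I also wonder whether the lysogen could run short of oxygen or nutrients before finishing induction. At this starting density it has a few doublings of capacity left, which should be enough.

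My sketch has both untreated strains following nearly identical sigmoid curves, above flat blanks. The treated lysogen keeps rising for roughly 60 to 120 minutes, peaks, then falls markedly over the next few hours towards a low debris signal. At 3 µg/mL the peak is probably lower and perhaps earlier, and late regrowth of survivors is more likely at 1 µg/mL. The treated remnant strain initially tracks its control, then slows and levels off below it, more so at 3 µg/mL. It may sag gradually late on, but it should lack the steep fall that marks induction.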